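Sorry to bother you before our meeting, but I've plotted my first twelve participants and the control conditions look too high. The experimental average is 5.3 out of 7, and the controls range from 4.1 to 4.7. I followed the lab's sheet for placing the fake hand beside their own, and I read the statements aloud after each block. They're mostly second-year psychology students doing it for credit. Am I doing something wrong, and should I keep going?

Probably not, and I'd keep going after a quick check with your supervisor. Controls usually score lower, but 4 is neutral on a 1 to 7 scale, and your difference is in the right direction.

My best bet is expectation. Psychology students often know the illusion, and answering aloud encourages agreement. Written responses help, as does saying that feeling nothing is perfectly fine. Next, the controls may be too convincing. If you use asynchronous stroking, keep the touches at least half a second apart, without overlap, and leave a minute to move the hand between counterbalanced blocks. Finally, check that you haven't averaged ownership statements with touch or control statements. If the real hand is visible and one control uses a wrong-sided hand, people may still feel touch on both hands while ownership drops, which inflates the average. Judge that control on ownership alone.

To tell these apart, plot each statement by condition. Agreement even with odd statements, such as the hand turning rubbery, suggests expectation. High ownership alone in the controls points to the procedure, so have a colleague watch you run a block. Ask whether the real hand should be hidden, too, because leaving it visible changes the illusion and the scores you'd expect.

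Bring each person's experimental minus control difference in ownership to the meeting. If most are positive, finish your planned sample unchanged, and ask afterwards what people knew about the illusion. If you do change the procedure, treat these twelve as a pilot.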